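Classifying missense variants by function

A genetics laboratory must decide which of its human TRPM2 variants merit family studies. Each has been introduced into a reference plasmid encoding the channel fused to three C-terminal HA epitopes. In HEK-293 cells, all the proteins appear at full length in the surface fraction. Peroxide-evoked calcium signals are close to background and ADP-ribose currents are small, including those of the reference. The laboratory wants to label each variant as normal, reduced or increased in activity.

Data like these arise when a stop codon is removed so that translation continues into a vector's ready-made tag. On human TRPM2, triple HA leaves almost no H2O2 response and much less ADP-ribose current. The likely reason is interference with NUDT9H, the terminal domain required for gating. Delivery to the membrane continues, so the blot looks reassuring. Yet against a nearly silent reference, harmless and damaging variants can look alike. Classification must wait until the reference works.

1. Rebuild the reference with one HA copy. Keep a short, in-frame junction between the last channel codon and the first repeat, and insert a stop immediately after that repeat. Alternatively, encode one copy and a stop in the reverse primer, ahead of the cloning site. This is the decisive change and recovers most function. Adding a flexible linker is untested.
2. Sequence the end of the insert to establish that any remaining repeats lie beyond the stop.
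3. Compare the new reference with untagged TRPM2 and mock-transfected cells by Fura-2 imaging, using 10 mM H2O2.
4. Patch the same groups with 0.2 and 0.6 mM ADP-ribose, holding free pipette calcium constant, for example at 1 µM. Calculate current density as peak current in pA divided by capacitance in pF.
5. Repeat the biotinylation, since surface detection is established only for the triple tag. If the band is faint, load more protein or optimize the blot instead of adding epitopes.
6. Move every variant into the validated backbone and repeat the measurements. Calculate relative activity from mean current densities as (variant − mock)/(reference − mock), and assign categories with the uncertainty and surface abundance in view.

The electrophysiological evidence for rescue is limited, and a singly tagged channel may not fully equal wild type. Confirm any variant chosen for family studies in an untagged construct.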